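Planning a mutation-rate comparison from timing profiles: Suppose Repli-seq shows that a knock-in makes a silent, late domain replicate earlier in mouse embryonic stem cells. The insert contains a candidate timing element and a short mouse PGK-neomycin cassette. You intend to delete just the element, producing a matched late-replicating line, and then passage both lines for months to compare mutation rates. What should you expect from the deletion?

Measure timing with the cassette alone before starting the long cultures. The deletion line may stay early, because a short mouse PGK marker can advance a silent, late domain without any test element. You could spend months comparing lines with the same timing.

Isolate two independent deletion clones that retain only the cassette, and compare them with unedited parental cells by early/late Repli-seq. Add multi-fraction Repli-seq if a small shift in a very late region would matter. If they match the parent at the resolution you need, keep the cassette and use them as your late baseline.

If they shift beyond replicate variation, first try excising the marker from both lines or replacing it with a short, terminated human PGK cassette. Upstream of Ptn, human PGK gives no detectable advance where mouse PGK gives one, although another locus or construct may rank them differently. Human PGK can also advance timing if it drives a long gene. Profile the rebuilt pair, and begin passaging only if a timing difference remains between them.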